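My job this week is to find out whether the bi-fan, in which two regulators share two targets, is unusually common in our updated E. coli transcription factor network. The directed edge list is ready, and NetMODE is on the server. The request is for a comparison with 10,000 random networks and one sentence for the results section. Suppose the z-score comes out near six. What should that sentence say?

I shouldn't just convert that six into a probability. With NetMODE's switching on the E. coli network, two runs of this size can produce visibly different histograms for one subgraph, and converted p-values many orders of magnitude apart. The likely reason is that each random network resembles the previous one. A single run won't show me whether the bi-fan is affected.

So I'll queue four jobs of 10,000, changing only the seed and keeping every node's incoming, outgoing and bidirectional degrees. I'll save all the counts and compare histograms, means, standard deviations and verdicts. Should they conflict, I'll first try more switching between samples, and call the significance unresolved if the conflict persists.

I also have to define "common." The bi-fan's concentration is its count over all connected four-node subgraphs, and that share can drop while the count climbs. I'll test both, using the fraction of random networks that match or exceed ours, which resolves to about one in 10,000.

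My sentence will give two labeled p-value ranges across the four runs, one for count and one for concentration.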